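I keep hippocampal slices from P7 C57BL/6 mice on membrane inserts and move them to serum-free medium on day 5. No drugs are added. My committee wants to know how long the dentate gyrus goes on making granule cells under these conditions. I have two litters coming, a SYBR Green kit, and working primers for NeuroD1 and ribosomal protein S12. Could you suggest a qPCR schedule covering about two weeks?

The natural first move is to run those NeuroD1 primers, since the gene marks differentiating progenitors in the animal. In cultured slices, however, its bulk mRNA can hold near baseline for two weeks while granule cell production drops by about 90%. You could end up telling your committee that nothing had changed.

Order DCX primers, plus Hes5 if RNA allows. Freeze your baseline on the day of cutting, because much of the decline is over by day 3. Harvest again on days 1, 3, 7 and 15, pooling four to six slices per sample.

Subtract the S12 Ct from the target Ct to get ΔCt. Percentage of baseline is 100 × 2^−(ΔCt − mean day 0 ΔCt). Expect both transcripts to roughly halve by day 3 and later reach 20–30%, which understates the loss of new neurons.

These expectations rest on limited evidence, so check them in sister slices. Give BrdU for 48 hours from day 0 or day 7, culture another 14 days, and count BrdU/Prox1 double-positive cells per dentate area. Drop any marker that stays flat while counts fall.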